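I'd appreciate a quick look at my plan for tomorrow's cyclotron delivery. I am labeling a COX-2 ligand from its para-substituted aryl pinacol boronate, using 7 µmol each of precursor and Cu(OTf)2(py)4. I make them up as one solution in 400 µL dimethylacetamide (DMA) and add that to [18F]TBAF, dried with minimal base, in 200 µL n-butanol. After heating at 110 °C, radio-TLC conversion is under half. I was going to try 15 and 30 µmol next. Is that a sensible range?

That series could convince you that the ligand needs several times more precursor than it does. Your combined solution denies copper any time alone with fluoride, which can cost about half the attainable conversion at low loading.

Stay at 7 µmol tomorrow and split the solution, with copper in 100 µL DMA and boronate in 300 µL. Add the copper to your fluoride in butanol and stir for 5 minutes at room temperature. Then add the boronate, heat with stirring at 110 °C for 10–15 minutes, cool, and quench with 1 mL water.

Use the remaining activity for repeats of both this version and your original at equal heating times. The improvement is not well documented across compounds, so you need that check. If it holds, include the stir whenever you vary loading, and move copper and boronate together.

Before trusting the TLC spot, co-inject your reference compound on HPLC. Make sure a standard of the protodeboronated arene resolves from it too, because that byproduct may also bind COX-2.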